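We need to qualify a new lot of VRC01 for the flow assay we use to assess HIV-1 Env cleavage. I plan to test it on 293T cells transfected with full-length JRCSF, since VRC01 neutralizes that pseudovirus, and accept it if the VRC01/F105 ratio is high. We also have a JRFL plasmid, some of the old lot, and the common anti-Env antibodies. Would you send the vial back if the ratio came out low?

I wouldn't, because a perfectly good lot can fail that test. VRC01 and b12 neutralize JRCSF pseudovirus but give very little staining of JRCSF on transfected 293T cells, where it is nevertheless well expressed and behaves as efficiently cleaved. F105 is low too, so your ratio would reveal neither lot quality nor cleavage.

Compare the old and new lots at equal concentrations on JRFL, which stains strongly. In the same run, stain both Envs with 2G12, PGT151 and F105. Because 2G12 binds outside the CD4 binding site, it gives you an independent measure of expression. Weigh PGT151 against 2G12, and then F105 against 2G12. A strong first value and a weak second one point indirectly to cleavage. If JRCSF matches JRFL on 2G12 and PGT151 and stays low on F105, its faint VRC01 signal is the expected behavior.

Write those separate comparisons into your assay, so that future Envs with faint VRC01 staining remain candidates. Accept or return the vial according to how it performs on JRFL.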